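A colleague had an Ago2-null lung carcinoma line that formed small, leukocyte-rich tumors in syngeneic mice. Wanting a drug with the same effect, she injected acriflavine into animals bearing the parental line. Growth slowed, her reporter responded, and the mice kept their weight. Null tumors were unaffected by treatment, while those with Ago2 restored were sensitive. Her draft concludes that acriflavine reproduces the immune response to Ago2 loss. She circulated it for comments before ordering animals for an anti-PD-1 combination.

The draft's conclusion needs immune measurements in treated mice. Her controls link the growth effect to Ago2, but all of them could pass while immunity is suppressed. Deletion touches only the carcinoma, whereas injected drug also reaches leukocytes and their precursors. Acriflavine can roughly halve the infiltrate and work without T or B cells, even where Ago2 loss roughly triples it and needs those cells.

I recommend the following work, with the host comparison and leukocyte counts taking priority.

1. List the drug's other activities. Acriflavine inhibits topoisomerases and can harm dividing cells, so allow for a fall in leukocytes.
2. Run drug against vehicle, and knockout against parental cells, in both immunocompetent and Rag2-deficient mice. For each comparison, calculate R = mean tumor volume with intervention / mean control volume.
3. Test the intervention-by-host interaction on log volumes. If R moves to about 1 in deficient mice, the benefit requires adaptive immunity. If it stays similarly low, it does not, though innate cells may contribute.
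4. Count CD45+ cells and their subsets per milligram around treatment day five, before tumor sizes diverge much. Repeat later.
5. If counts drop, examine blood, spleen and treated null tumors. Losses there suggest action beyond Ago2 in the cancer cells.
6. Call the drug a substitute only if it matches deletion in both immune dependence and direction of infiltration. Otherwise, rest the mechanism on the genetics and evaluate another compound before the anti-PD-1 work.

Evidence for this reversal is narrow in model and dose, weaker at later times, and mixed between laboratories, so she needs these checks in her own line. Even a clear loss would leave its cause open, because off-target toxicity is unproven and host Ago2 inhibition is possible. Other Ago2 inhibitors may behave differently.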